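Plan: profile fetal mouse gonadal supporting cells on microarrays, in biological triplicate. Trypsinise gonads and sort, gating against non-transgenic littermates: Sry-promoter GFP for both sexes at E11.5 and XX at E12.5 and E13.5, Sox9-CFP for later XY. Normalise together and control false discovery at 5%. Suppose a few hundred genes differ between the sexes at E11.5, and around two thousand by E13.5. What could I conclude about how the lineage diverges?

I first want to know what separates my XX and XY samples besides sex. At E11.5 both use the same reporter, which marks supporting precursors in either sex, so that comparison is well matched. A few differences will simply be Y-linked genes, Xist and genes escaping X inactivation, but those cannot account for hundreds.

Later, I am comparing Sry-GFP cells with Sox9-CFP cells, so reporter and mouse line change along with sex. Could that create the expansion? It would have to contribute well over a thousand genes. Insertion effects or strain background might contribute some, and the gates may capture slightly different maturities, but these reporters select the intended populations, pregranulosa and Sertoli cells. By E13.5 those cells differ profoundly, so I expect biology to dominate. I would check that Sox9 and Amh rise in XY, Foxl2 and Fst rise in XX, and germ and interstitial markers stay low.

Trypsin and sorting also induce stress transcripts, and this may not cancel perfectly once testis cords make dissociation harder. I would distrust isolated Fos or Jun differences, but that is a small set.

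I could conclude that supporting cells have already begun to diverge by E11.5 and become much more distinct over the next two days as Sertoli and pregranulosa programmes develop. The counts depend on detection power, so they are not an exact measure of distance. To say which sex moves further from the precursor state, I would follow each gene over time, confirming key XY changes independently because they span the reporter switch.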